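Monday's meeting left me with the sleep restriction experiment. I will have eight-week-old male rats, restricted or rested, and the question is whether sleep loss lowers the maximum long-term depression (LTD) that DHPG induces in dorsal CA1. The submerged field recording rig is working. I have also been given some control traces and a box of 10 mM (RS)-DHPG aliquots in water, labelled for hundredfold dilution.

Following that label gives 100 µM, which should get me only about halfway to the maximum, given a dorsal EC50 around 120 µM. If sleep loss merely shifted the curve rightwards, I would mistake it for lost capacity.

So my essential condition is 1 mM, backed by 3 mM to show that the response has stopped growing. These aliquots would water down the saline by 10% even at 1 mM. I will instead weigh 3.7 or 11 mg into 20 mL of saline on the day and check the pH.

Vehicle, 10, 30, 100 and 300 µM complete the series. With about four end slices per hippocampus, each receiving one ten-minute treatment, I must spread conditions across animals.

At 40 minutes of washout, I will score the percentage drop in the EPSP-versus-volley gradient. Then I can fit free-slope Hill curves and run separate F tests on maximum and EC50.

I am leaning on sparse evidence, so a rising or poorly defined plateau means no claim about capacity. I also want stable volleys and a high-dose control with both mGlu1 and mGlu5 blocked.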